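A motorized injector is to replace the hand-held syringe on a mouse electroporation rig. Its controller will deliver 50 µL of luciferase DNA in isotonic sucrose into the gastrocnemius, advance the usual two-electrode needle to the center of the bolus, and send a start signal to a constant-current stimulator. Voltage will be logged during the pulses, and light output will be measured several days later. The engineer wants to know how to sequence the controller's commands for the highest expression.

Start from V = I/G. At fixed geometry, the field E scales with V, so at constant current E is proportional to 1/G. Sucrose lowers the conductance G in mouse muscle, but about 40% of that drop disappears within a minute. The available field is therefore greatest just after injection.

Expression also falls, by about half after a minute's wait, and the weaker field is the likely reason. A programmed settling period thus costs signal. Have the controller arm the stimulator before needle entry, then inject, advance and trigger with the added delay set to zero.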